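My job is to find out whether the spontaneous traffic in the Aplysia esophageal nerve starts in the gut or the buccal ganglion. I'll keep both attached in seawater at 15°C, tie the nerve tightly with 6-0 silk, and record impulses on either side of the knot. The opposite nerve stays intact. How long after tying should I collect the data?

I'll be interrupting something and judging the outcome at one chosen moment. If the response develops slowly, an early look will pass for no response. Enzyme subunits held back from assembling by a chaperone can seem dead in the first minutes of an assay, for instance.

This very nerve can set that trap in staining experiments. For one peptide, reliable fading on the disconnected side takes three days, probably because axons must degenerate, and the expected overnight buildup may not appear.

But that requires a slow step between the tie and the signal, and I have none. Impulses stop crossing as soon as the axons are crushed, while the side attached to their source can keep firing. So I'll record in the same session: take a baseline, tie, let any injury discharge settle, and compare both sides with the intact nerve.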